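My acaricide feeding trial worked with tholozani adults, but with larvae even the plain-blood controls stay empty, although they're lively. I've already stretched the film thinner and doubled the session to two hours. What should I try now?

Try immersing them in blood, as tholozani larvae seem too small to feed through film. At 14 to 32 days old, put five per tube in 100 µl of fresh heparinized bovine blood overnight at 35°C, then wash three times in PBS, dry and house singly. Check engorgement and survival in plain-blood and solvent controls first.

Immersion combines contact and oral exposure, so results won't compare directly with your adults. For oral toxicity alone, compare thin mouse or chick skin with film, using plain blood and about 20 larvae each.

1. If they probe the film but stay flat, it's still a barrier, and skin may help. Frozen reptile-food animals will do, with the skin clipped or plucked and scraped free of fat.
2. If they wander without probing, they're missing host cues. Confine them within a few millimetres of the surface, check it's at 35 to 37°C, breathe over them and cover the unit.
3. If they ignore both surfaces and hatched only recently, retry at two to three weeks old.
4. If they attach but barely drink, add 1 mM ATP or reduced glutathione.

Once most controls engorge, use that setup for every dose and the solvent control. Skin may bind the acaricide, so rerun some adults on it before comparing stages, and record feeding success separately from mortality among fed ticks.

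If they still refuse, a larval packet or brief dip test will give you a dose response, though for contact rather than oral toxicity.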